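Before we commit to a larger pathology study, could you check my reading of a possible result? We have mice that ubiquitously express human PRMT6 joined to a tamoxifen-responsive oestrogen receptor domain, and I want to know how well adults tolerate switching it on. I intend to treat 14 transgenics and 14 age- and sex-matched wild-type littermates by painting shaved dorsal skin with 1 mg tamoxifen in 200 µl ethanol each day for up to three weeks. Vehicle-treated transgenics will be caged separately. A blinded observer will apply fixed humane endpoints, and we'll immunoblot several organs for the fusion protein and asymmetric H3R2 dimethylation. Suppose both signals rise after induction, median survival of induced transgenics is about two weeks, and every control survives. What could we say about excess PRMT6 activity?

Let's start with what goes onto the mouse. Tamoxifen at 1 mg daily is roughly 40 mg/kg applied, and it has effects of its own on the liver, gut and reproductive tract. Shaving and ethanol irritate skin, and evaporation briefly cools the animal. To explain our result, these would have to kill at least half a group in two weeks, yet the wild-type littermates receive all of them and survive. Vehicle-treated transgenics also survive, so the insertion and uninduced fusion are tolerated over this period.

Next we ask where the drug goes. It crosses the skin and is swallowed during grooming, so we should expect systemic induction, which the organ blots support. Transfer between cage mates could induce the vehicle group, but separate caging prevents that. Ligand binding can also stabilise the fusion, so a stronger protein band makes sense alongside increased H3R2 methylation.

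Finally, tamoxifen sends a whole protein into the nucleus, including its receptor domain. Could that kill independently of methylation? The domain is widely tolerated in other fusions, making it an unlikely cause of such rapid mortality. A noncatalytic effect of abundant PRMT6 is harder to exclude, although the increased mark shows that the enzyme is active.

We can therefore say that widespread activation of excess PRMT6 is poorly tolerated in adults and is lethal, as defined by our humane endpoints, with a median of about two weeks. Excess methyltransferase activity is the likeliest cause, though proving that requires a catalytically dead fusion, and H3R2 need not be the responsible substrate. The pathology study is justified, with tissues collected before the decline, at around days 4, 7 and 10.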